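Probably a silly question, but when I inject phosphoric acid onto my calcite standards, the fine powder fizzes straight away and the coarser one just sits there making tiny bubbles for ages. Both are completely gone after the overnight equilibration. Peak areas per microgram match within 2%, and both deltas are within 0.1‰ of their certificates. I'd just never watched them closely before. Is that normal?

Yes, that's completely normal. The acid only attacks the surface of the grains, and a fine powder has far more surface per microgram than a coarse one. Concentrated phosphoric acid is also viscous, so larger grains tend to sit there releasing a slow stream of tiny bubbles.

What matters is that the reaction finishes before you measure. Both standards dissolve, give matching yields and agree with their certificates, so carry on as you are, with no need to grind the coarse one. If you ever shorten the reaction time or lower the temperature, use that one to check that the reaction still goes to completion.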